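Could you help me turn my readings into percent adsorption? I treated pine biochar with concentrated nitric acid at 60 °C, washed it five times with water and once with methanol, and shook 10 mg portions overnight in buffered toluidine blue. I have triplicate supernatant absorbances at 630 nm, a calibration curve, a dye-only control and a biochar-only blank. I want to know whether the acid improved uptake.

Hold off on percentages. Even well washed, this biochar may release fragments that apparently bind dissolved dye and red-shift its band about 35 nm, mimicking removal at 630 nm. Your blank subtracts only their color.

Scan the supernatant, blank and dye-only control. After blank subtraction, peak position and shape must match the control. Also check that dye added to solid-free blank reads like your standards. If both checks pass, calculate 100 × (C0 − Cf)/C0 from the control and residual concentrations. Otherwise, report the interference and state that this assay cannot quantify uptake.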